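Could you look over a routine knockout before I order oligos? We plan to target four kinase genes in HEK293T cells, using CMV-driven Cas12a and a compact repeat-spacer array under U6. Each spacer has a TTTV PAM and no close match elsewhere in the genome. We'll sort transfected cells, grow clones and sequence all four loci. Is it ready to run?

Off-target cutting is the usual concern with four guides, but your spacers' lack of close matches makes it unlikely.

I did pause at your reliance on the enzyme to separate its own guides, since a shortcut that is biochemically possible can still perform badly in a particular host. In stably transformed rice, compact arrays can leave most plants incompletely edited, and near-complete knockout can take both a dedicated Pol II cassette and ribozymes around every crRNA. The reason is unknown and labs disagree, so you would check that before moving into rice.

For that concern to apply, though, you would need a host where compact arrays are doubtful or untested. Yours are human cells, where U6-driven Cas12a arrays are well established. Order the array as designed, sort and clone as usual, and keep the clones with disruptive mutations in every allele.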